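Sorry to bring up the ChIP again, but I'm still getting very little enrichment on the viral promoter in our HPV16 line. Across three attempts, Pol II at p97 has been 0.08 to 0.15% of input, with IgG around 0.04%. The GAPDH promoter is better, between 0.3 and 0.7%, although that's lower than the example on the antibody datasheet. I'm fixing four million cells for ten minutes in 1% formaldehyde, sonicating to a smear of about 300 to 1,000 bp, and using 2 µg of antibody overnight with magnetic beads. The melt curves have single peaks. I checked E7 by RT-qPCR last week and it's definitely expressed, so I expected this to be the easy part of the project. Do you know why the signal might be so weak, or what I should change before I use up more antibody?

My best bet is an inefficient ChIP, since GAPDH is weak too. At two to four times IgG, p97 may well be real. I'd consider these causes in order:

1. The antibody or capture may be poor. Check that the beads suit the isotype, as mouse IgG1 binds protein A weakly and IgM needs a bridging antibody. Use a ChIP-validated total or Ser5-phosphorylated Pol II antibody, with phosphatase inhibitors for the latter.
2. The chromatin may be poorly solubilized, and it's a little long. Isolate nuclei and run a cold sonication time course, aiming for 200 to 500 bp. Compare DNA in the pellet and supernatant, and dilute SDS to 0.1% before the IP.
3. Many viral copies may be silent. They all count toward input, so a line like CaSki can express plenty of E7 yet give a low percentage. Check copy number by qPCR on your input.

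Those checks cost no antibody. Then run one pilot with about 25 µg of chromatin per IP, comparing Pol II, H3K4me3 and IgG, and add a gene desert amplicon as your negative.

Strong H3K4me3 with weak Pol II at GAPDH means changing the antibody, while both being weak points to chromatin or washes. If GAPDH improves and p97 doesn't, suspect silent copies and try SiHa, which has only one or two. If you've mapped your line's integration site, also try primers across its transcribed virus-host junction, since p97 primers average over all copies, including any in an unmapped virus-only array.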